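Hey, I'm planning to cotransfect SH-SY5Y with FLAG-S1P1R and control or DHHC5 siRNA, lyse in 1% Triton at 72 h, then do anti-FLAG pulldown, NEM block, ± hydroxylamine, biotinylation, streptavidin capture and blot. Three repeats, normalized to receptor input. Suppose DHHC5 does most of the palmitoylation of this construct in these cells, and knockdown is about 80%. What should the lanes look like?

If this gave a misleading result despite good inputs and blank minus-hydroxylamine lanes, I would look first at what happened before the NEM block. Palmitoylated receptor could be left in the Triton-insoluble pellet or lose palmitate to thioesterases during the pulldown, and neither control would reveal it. But a similar fractional loss from both samples mostly dims both bands. To erase the difference, it would have to remove nearly all the signal or strongly favour one sample, which is unlikely with cold, parallel handling. Adding NEM at lysis is cheap protection.

Timing is another blind spot, since the plasmid starts making receptor before existing DHHC5 has decayed. Knockdown could look excellent at harvest while some receptor still carries palmitate added earlier. That early pool would have to dominate at 72 hours to hide the effect. With continuing receptor synthesis and palmitate turnover, it is more likely just to soften the drop.

Tagging and overexpression could also change which enzyme handles the receptor. That matters for extending the result to native S1P1R, but you have supposed that DHHC5 does most of the work on this very construct, so it doesn't alter the prediction.

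You should see FLAG receptor in all the inputs, a clear captured band in the control plus-hydroxylamine lane, a distinctly weaker one in the DHHC5 siRNA plus-hydroxylamine lane, and little or nothing in either minus-hydroxylamine lane. As a rough estimate, if DHHC5 supplies 70–90% of the modification and signal tracks enzyme level, an 80% loss of the protein leaves about 30–45% of the control signal after normalizing to input. Somewhat more could remain, because residual enzyme may have spare capacity and one remaining palmitate is enough to capture a receptor.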